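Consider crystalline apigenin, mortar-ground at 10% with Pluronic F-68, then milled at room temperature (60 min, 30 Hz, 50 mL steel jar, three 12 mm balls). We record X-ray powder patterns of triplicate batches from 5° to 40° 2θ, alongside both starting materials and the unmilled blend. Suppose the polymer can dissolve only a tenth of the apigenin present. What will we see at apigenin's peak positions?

If the polymer dissolves a tenth of your apigenin, that accounts for 1% of the sample mass and leaves 9% as undissolved drug. Provided it stays crystalline, that is comfortably detectable by ordinary powder diffraction.

The main question is whether an hour of milling could amorphise the remainder regardless of solubility. That happens with some neat drugs and in glassy polymers that trap the disordered material. To erase your peaks, though, it would have to disorder roughly 80 to 90% of the remaining crystals and keep them that way. Apigenin has a very stable, high-melting, hydrogen-bonded lattice, and here it is surrounded by nine times its mass of soft, waxy polymer that cushions impacts. F-68's amorphous regions are also far above their glass transition, so they do little to prevent recrystallisation. Smaller crystallites and some strain are much likelier than wholesale amorphisation.

The jar could also warm towards F-68's melting point, a little above 50 °C. That might cake the powder, but it would reduce the grinding action, and your stated solubility limit still leaves most of the drug undissolved.

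You should therefore see apigenin's peaks at essentially their original positions, most usefully near 7°, 11° and 14° to 16° with copper radiation, clear of the strong polymer peaks near 19° and 23°. They will be much weaker than in pure apigenin, mainly through dilution. Against the unmilled blend, which is the fair comparison, dissolution alone would leave about 90% of their integrated area. Milling may make them somewhat broader and lower still, but they should remain visible.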